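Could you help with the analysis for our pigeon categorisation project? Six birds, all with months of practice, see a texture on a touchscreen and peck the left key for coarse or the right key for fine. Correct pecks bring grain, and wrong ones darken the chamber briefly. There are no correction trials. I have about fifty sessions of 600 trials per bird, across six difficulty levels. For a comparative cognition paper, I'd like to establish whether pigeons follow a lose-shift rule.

The standard analysis is one history regression over all pecks, and it can get the direction wrong. A practised bird makes few mistakes while attending, so any bouts of pecking one key regardless of texture supply an outsized share. Those errors are followed by the same peck, which can make a lose-shift bird look lose-stay. Dropping late trials misses bouts the bird recovers from, and session intercepts can miss abrupt ones.

I would build the paper around trial-by-trial estimates of engagement.

First, get a pooled reference for each bird. Code right as +1 and left as −1. Let win_k carry the choice k trials ago if it earned grain, and err_k if it failed, with zeros otherwise. Using seven lags within sessions, fit logit P(right) = session bias + texture terms + Σ(a_k·win_k + b_k·err_k). Lose-shift predicts negative b_k.

Second, plot b_k against lag, and repetition against the number of consecutive errors. Positive weights that hardly fade, or a climbing repetition curve, point to contamination.

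Third, and most importantly, fit a GLM-HMM, which lets the bird move between hidden states with their own logistic choice rules. Use texture and bias inputs, restart from several initial values, and compare one to four states by likelihood on held-out sessions. Each key preference may need its own state. If one state does equally well and both plots are clean, keep the pooled fit.

Fourth, label states engaged if they have steep psychometric curves and few mistakes on easy textures. Assign trials at a posterior above 0.8, then try other cutoffs.

Fifth, refit for engaged and disengaged trials, taking lags from the uncut sequence. Show all three fits with intervals across birds and error counts, since engaged errors may be scarce.

Finally, redraw both plots for engaged trials, and run simulated birds with state changes but no history effects through everything. Sorting alone can create apparent shifting, so your effect must exceed theirs. Evidence for the reversal comes from one mouse task, so settle the states without regard to which answer they give.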